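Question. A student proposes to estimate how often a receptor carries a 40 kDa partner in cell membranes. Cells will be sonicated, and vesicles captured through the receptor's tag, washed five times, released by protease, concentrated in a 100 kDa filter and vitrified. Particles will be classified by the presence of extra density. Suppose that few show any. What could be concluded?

Model answer. The argument takes failure to see something small as evidence of absence, in a sample whose background is uncontrolled. Weak features are the first to be lost in noise, and dispersed material can contribute noise without forming visible particles.

The weak feature here is the partner. Remaining cell proteins, protease and fragments are the probable background, and the filter concentrates any that exceed its cutoff. Occupied receptors might be classed as empty, so the student could wrongly call the complex rare. The result would show only that little partner was detected.

Even extensively washed vesicles from cells can image poorly. Size exclusion can markedly improve contrast and distribution without resolving one vesicle from another, probably by leaving smaller species behind. The student should load 0.5 ml of concentrated, briefly spun eluate onto a Superose 6 Increase 10/300, pool the void at about 8.5–9 ml, concentrate to 30 µl and freeze immediately.

Whether this reveals the partner needs testing against pre-column grids of matched vesicle concentration and ice thickness. Since a weakly bound partner could dissociate during the run, the student should also blot the void fraction for it before interpreting any empty classes.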